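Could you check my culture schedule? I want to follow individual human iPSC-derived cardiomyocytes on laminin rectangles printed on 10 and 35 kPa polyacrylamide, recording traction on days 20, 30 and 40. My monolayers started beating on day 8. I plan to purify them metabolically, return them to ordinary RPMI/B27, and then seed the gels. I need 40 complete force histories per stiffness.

Drop the return to ordinary RPMI and feed lactate purification medium through day 40. Restoring glucose gives bigger, stronger cells at day 20, but they tend to weaken afterwards and die sooner, especially at 35 kPa. They need no recovery period.

1. From day 12, purify for four days in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate.
2. Seed around day 17 in that medium, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours only.
3. Refresh the lactate medium every two days. Save positions and record at 1 Hz, confirming that cells follow the pacing.
4. Divide your target by expected retention. Roughly a third remain on soft gels, so mark about 120 cells. Stiff gels need more, as determined by a pilot.
5. Divide each cell's force by its day 20 value, and report geometric means alongside retention.

The evidence is narrow and results differ between labs, so compare both media in your line through day 40 at both stiffnesses.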